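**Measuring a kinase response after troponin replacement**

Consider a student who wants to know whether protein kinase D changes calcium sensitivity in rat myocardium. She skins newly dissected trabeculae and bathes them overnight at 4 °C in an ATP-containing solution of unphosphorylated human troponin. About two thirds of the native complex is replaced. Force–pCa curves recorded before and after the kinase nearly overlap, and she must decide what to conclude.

A weak response is informative only if the substrate began unphosphorylated. After this kind of exchange, more than half of troponin I may already carry phosphate, and one phosphate can be enough to desensitize the filament. Kinases that survive skinning are the probable cause, although none has been identified.

The remedy is to dephosphorylate last. Earlier treatment allows overnight rephosphorylation, while inhibitors cannot clear phosphate already present.

The exchanged, mounted trabecula is washed three times in rigor buffer to remove ATP, then three times in EGTA-free rigor buffer containing 1 mM MnCl₂. Lambda phosphatase, which requires the manganese, is applied at 3,000 units/mL for one hour at room temperature. Following three washes of ten minutes each in relaxing solution, sarcomere length is set and the baseline is recorded without delay. Only then is the kinase added.

Phos-tag blots of fresh, exchanged and treated muscle show whether the step was needed and whether it reached the goal of under 0.1 mol Pi/mol. The phosphatase also acts on other myofilament proteins, making it unsuitable when their native phosphorylation must be preserved.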